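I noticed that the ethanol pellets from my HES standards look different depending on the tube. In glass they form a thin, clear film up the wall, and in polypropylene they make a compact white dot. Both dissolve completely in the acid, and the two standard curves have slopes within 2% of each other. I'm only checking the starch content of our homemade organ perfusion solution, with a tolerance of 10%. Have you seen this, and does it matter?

It doesn't matter for your purpose. Both pellets dissolve completely, and a 2% difference in slope is ordinary assay variation, well inside your 10% tolerance.

The appearance is what you'd expect from the two surfaces. Glass is hydrophilic, so the precipitating starch tends to cling and spread into a layer thin enough to look clear. It sticks less to polypropylene, so it collects at the bottom as a clump that scatters light and looks white.

I'd use screw-cap polypropylene tubes rated for your hydrolysis temperature, simply because a visible pellet is easier to avoid when removing the ethanol. Run standards and perfusate samples in the same type of tube and carry on. Any results you already have from glass are fine to keep.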